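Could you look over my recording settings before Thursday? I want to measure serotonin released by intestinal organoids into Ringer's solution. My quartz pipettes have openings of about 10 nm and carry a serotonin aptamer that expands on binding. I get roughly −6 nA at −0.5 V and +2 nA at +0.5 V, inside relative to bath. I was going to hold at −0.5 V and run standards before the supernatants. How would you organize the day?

I would change the holding potential to +0.5 V and watch for your 2 nA current to rise.

As the aptamer expands, its charge spreads out and rectification weakens, bringing the small current up and the large current down. The looser layer probably also lets ions through more readily, bringing both up. At +0.5 V you collect two increases. At −0.5 V you get an increase and a decrease, which may leave almost nothing to measure.

1. Start with full sweeps in Ringer's solution until the baseline settles. Your r = log10(|I(+V)|/|I(−V)|) is about −0.5, consistent with successful coating.
2. Sweep each standard and calibrate (I − I_blank)/I_blank at +0.5 V. Changes may be only around a tenth of baseline, so keep drift well below that.
3. Include very dilute standards, because the response can level off far below the solution dissociation constant. Dilute supernatants into the responsive range.
4. Repeat with a scrambled-sequence pipette, which should stay unchanged.

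The permeability explanation remains an assumption, so inspect both branches before using your samples. Serotonin should make r less negative while barely shifting the negative-bias current.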